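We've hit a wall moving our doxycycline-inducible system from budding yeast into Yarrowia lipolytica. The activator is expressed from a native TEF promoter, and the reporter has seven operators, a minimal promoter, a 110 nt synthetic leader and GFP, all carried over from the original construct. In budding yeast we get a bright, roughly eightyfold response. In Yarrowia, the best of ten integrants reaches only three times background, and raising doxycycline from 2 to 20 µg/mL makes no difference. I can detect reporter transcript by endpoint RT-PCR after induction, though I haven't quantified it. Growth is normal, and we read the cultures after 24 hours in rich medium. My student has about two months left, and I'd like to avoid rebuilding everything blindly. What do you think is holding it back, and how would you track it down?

My best bet is the minimal promoter, since budding yeast cores often work poorly in Yarrowia, and endpoint RT-PCR detects even trace transcription. Next is poor translation from the leader or GFP, especially if the GFP has AT-rich yeast codons. Third is too little activator protein, which could have the same codon problem. Doxycycline is unlikely to be limiting.

1. This week, reread your best three clones by flow cytometry at 6, 12 and 24 hours in defined medium, with and without 2 µg/mL doxycycline. Wash the cells and include the parent strain, because autofluorescence can hide a decent response.

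2. Run RT-qPCR on those cultures for GFP, activator and native TEF1, with ACT1 and no-RT controls. Abundant, strongly induced GFP mRNA points to translation. Scarce mRNA suggests weak transcription, although poorly translated messages can also decay quickly. High uninduced mRNA means leakiness, so try another integration site.

3. Meanwhile, build two controls expressing your GFP from the full TEF promoter, one with the native TEF leader and one with yours. If only yours is dim, replace the leader. If both are dim, switch to a reporter proven in Yarrowia, such as hrGFP. If both are bright, the fault lies in the minimal promoter or activator.

4. Build the likely fix alongside them by putting your seven operators ahead of a Yarrowia TEF or POX2 core, keeping its TATA box, native leader and start context. Compare three or four integrants per construct, ideally at one locus, since random integration adds considerable variation.

5. If the controls are bright but the new core stays weak, use a codon-optimized activator with a nuclear localization signal and a tag for blotting. I'd order that now, so synthesis doesn't cost you time later.

You should have a diagnosis in about a month. If induction is still poor by week five, move to the erythritol-inducible EYK1 promoter, ideally in an eyk1 deletion strain so the inducer isn't consumed.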